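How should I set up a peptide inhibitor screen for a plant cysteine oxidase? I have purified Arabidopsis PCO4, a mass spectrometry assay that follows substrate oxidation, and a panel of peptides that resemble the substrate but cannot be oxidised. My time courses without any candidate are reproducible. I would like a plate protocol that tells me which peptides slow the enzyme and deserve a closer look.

**Best answer:** Make sure the enzyme meets candidate and substrate at the same moment. Most protocols preincubate enzyme with candidate to catch slow binders, but unreactive mimics can leave PCO4 several times faster, so an inhibitor may read as an activator. Binding probably induces a more active conformation that outlasts the mimic's displacement, although this is unproven. A vehicle control never sees the mimic and cannot cancel the effect.

1. Make two double-strength mixes, one containing enzyme, Fe(II) and ascorbate, and the other containing substrate and TCEP.
2. For the screen itself, add candidate to the substrate mix. In separate wells, add it to the enzyme mix to test preincubation. Include vehicle and an unrelated peptide in both arrangements.
3. Keep the mixes apart for six minutes at 25 °C, then combine equal volumes. Aim for final concentrations of 0.1 µM enzyme, 20 µM substrate, 200 µM candidate, 20 µM Fe(II), 1 mM ascorbate and 5 mM TCEP, at pH 8.
4. Quench in formic acid at 0, 0.5, 1, 1.5, 2 and 5 minutes. Fit each condition's own linear range, since faster wells exhaust substrate earlier.
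5. Within each arrangement, calculate R = candidate rate / vehicle rate.
6. Call a hit when the simultaneous-addition R lies below one by more than control scatter. Confirm by dose-response with that same order.

A higher R after preincubation suggests priming, and a lower one suggests slow inhibition. Judge any boost against the unrelated peptide, and compare absolute rates with freshly diluted enzyme in case the candidate merely preserves activity during the wait. Avoid premixing enzyme and real substrate anaerobically, which can also prime it.

Some enhancement can survive simultaneous addition, so R near one does not rule out binding. The evidence covers only PCO4 and mimics of one substrate, so compare both orders before extending this to another enzyme.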